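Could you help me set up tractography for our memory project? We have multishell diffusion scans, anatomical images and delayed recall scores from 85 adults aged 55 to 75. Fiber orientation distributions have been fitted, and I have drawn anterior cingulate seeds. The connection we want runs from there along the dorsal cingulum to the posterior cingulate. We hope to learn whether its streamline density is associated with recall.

Standard tracking suits this question. Cingulate tractography runs into trouble when fibers heading for the insula or ventrolateral prefrontal cortex must cut across the big front-to-back bundles, which draw streamlines off course. That is when scaling amplitudes by their variability across people is worth considering. Your connection travels within the cingulum, so the dominant orientation is the one you want to follow.

Start by checking the registration of the anatomical and diffusion images, especially near enlarged ventricles. Run probabilistic, anatomically constrained tracking on the unmodified distributions, with the same settings for everybody. Retain streamlines that pass through a dorsal cingulum waypoint and end in the posterior cingulate, and exclude any that cross the midline. View each bundle to confirm that it arches above the corpus callosum.

For each hemisphere, express the retained count as a fraction of the streamlines generated from the seed. Then regress recall on that fraction, allowing for age, head motion and the sizes of the seed and target.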